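One helix can nearly silence a binding site in the structural protein beta-spectrin. A fragment lacking the first domain hardly binds its partner in yeast, while one also lacking that helix binds well, probably because the site is exposed.

Similarly, antibodies may scarcely recognise a receptor displayed on yeast until a short oily segment is removed. That segment probably makes the protein clump inside the cell. Both disappointing constructs improve with further cutting.

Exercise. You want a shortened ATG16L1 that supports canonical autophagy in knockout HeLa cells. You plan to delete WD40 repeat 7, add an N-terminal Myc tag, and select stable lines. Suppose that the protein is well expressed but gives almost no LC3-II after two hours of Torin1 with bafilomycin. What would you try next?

Solution. The cut leaves most of a domain behind, and remnants can inhibit an otherwise competent protein. Repeats 1 to 6 correspond to the helix or oily segment, so calling repeat 7 essential would be premature.

Delete the entire domain. Single-repeat loss can abolish lipidation and even FIP200 binding at a preserved site, possibly through misfolding, whereas complete removal permits slower autophagy. Published results are mixed, so check against knockout and expression-matched full-length lines. Test FIP200 binding, and measure flux at 0, 1, 3, 6, 12 and 24 hours, because induction may lag by hours. Assay untreated protein turnover separately, as it may stay at knockout levels.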